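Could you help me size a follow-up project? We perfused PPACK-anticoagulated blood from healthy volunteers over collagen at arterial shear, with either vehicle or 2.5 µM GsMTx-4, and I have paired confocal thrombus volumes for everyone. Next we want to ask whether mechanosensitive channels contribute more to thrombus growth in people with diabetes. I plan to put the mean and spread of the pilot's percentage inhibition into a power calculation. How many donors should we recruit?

Repeat the pilot first, because its percentage can overstate the mechanosensitive contribution. Your GsMTx-4 dose also cuts calcium responses through the ATP-gated channel P2X1 by about 40%, and P2X1 supports thrombus growth in whole blood. A difference in diabetes could therefore reflect ATP signalling.

Confirm that 1 µM NF449 fully blocks P2X1. Then split each sample into solvent-matched arms: vehicle, GsMTx-4, NF449 (N), and both drugs (NG). Calculate 100 × (1 − NG/N) per donor. Base recruitment on the spread of this P2X1-independent, GsMTx-4-sensitive percentage and the smallest group difference worth detecting.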